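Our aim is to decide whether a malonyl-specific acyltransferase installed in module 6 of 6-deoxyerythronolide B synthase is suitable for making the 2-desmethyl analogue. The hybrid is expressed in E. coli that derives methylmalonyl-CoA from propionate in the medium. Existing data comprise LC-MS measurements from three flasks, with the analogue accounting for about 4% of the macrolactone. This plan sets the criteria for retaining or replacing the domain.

The domain will be classed as undetermined on existing data. Product ratio reflects module selectivity multiplied by relative extender supply, and native malonyl-CoA is scarce enough here for a functional swap to yield mainly parent compound.

The deciding experiment will use a host carrying Rhizobium trifolii matC and matB, which import malonate and convert it to malonyl-CoA. Both hosts will be grown in rich defined medium to OD600 0.6, cooled to 18 °C, and given 0.1 mM IPTG and 20 mM propionate, with either zero or 20 mM neutralized sodium malonate. Replicates will be harvested on day six.

We will tabulate both titres and their molar ratio for all four conditions. Suitability will rest on the malonate-fed matBC cultures, where analogue titre must exceed that of all three controls. The ratio may rise more than a hundredfold, but that expectation has a narrow basis. A flat response will prompt LC-MS measurement of malonyl-CoA. Only after confirming an increased pool will we investigate folding or gatekeeping, or replace the domain.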